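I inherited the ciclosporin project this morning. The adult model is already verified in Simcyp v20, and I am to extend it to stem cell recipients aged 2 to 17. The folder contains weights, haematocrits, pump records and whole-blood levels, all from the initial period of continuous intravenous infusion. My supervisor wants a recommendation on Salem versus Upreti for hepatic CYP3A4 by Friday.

Each steady-state level results from infusion rate divided by systemic clearance, which is mostly hepatic. With capsules, substantial gut metabolism would enter too. I would then fix and vary the intestinal curve separately, since v20 attaches gut maturation to Salem and omits it for Upreti. All my samples were taken during infusion, though, so that pairing hardly matters.

I'll do the usual two runs, divide predicted by observed levels, and recommend whichever stays nearer one throughout childhood. Other groups' findings conflict, so I'll check for drift with age before signing off.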